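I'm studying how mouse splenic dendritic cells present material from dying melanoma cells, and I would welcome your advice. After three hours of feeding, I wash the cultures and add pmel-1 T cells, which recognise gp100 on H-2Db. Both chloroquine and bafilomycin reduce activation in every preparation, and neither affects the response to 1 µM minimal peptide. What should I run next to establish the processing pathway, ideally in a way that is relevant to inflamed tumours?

Begin by checking whether the drugs reduce H-2Db. Your peptide dose may saturate the T cells and mask that loss, and repeating preparations would not reveal it. Chloroquine can have this effect on human HLA-A2, though support is modest and mouse cells need their own test.

Stain H-2Db under each exact assay condition. For every preparation, express background-subtracted fluorescence as a fraction of vehicle. Also retest both drugs at a peptide dose that matches the tumour cell response. If H-2Db declines, describe presentation as drug-sensitive and state that processing cannot be disentangled from MHC-I supply.

Then try 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor separately, from 30 minutes before feeding until washout. Interpret only treatments that maintain H-2Db and viability. Suppression by both proteasome inhibitors points to the cytosol, which TAP blockade can confirm.

Duplicate everything with 100 ng/ml LPS added at feeding, and draw separate conclusions, because TLR4 engagement may make presentation require the proteasome. Using primed T cells, measure degranulation at 45 minutes and interferon-γ overnight.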